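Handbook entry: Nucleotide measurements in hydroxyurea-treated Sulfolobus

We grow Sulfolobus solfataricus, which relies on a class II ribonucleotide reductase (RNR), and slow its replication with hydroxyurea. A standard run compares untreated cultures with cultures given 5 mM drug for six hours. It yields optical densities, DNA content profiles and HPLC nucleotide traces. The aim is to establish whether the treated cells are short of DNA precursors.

1. Predict accumulation, because hydroxyurea can spare this RNR while consumption slows. Relative to NTPs, expect dATP, dGTP and dTTP to double or triple, while dCTP may halve.
2. Measure viability and intact cell counts across several doses and times, including the mildest that slows replication. Dead cells contribute biomass after losing nucleotides, so raw amounts can mimic starvation.
3. Filter about 3 × 10¹⁰ cells per sample into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂ to stop metabolism. Quantify all four dNTPs and all four NTPs.
4. If summed NTPs per intact cell hold steady, calculate R = (treated dNTP/ΣNTP) ÷ (untreated dNTP/ΣNTP). Otherwise, compare dNTPs per intact cell, since rising NTPs depress R and falling NTPs inflate it. Report absolute amounts too.
5. Read the four together. Increases in most argue against general starvation, whereas several marked decreases suggest restricted supply.
6. Inspect DNA profiles, because accumulation in early S phase changes average pools.

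Evidence is limited and varies between labs, so confirm the pattern in independent cultures.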